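A short tail of histidines should anchor a protein to a nickel column. Fuse that protein to a positively charged peptide, though, and much of it may drip out of the bottom. Overnight incubation with a mild detergent improves capture, possibly by uncovering the tail.

Now picture a fixed cell whose vesicles stain for an enzyme, but not for a loop found only in its precursor. You'd say the loop had been cut out. But cells with no detectable cut enzyme look the same, so the loop may just be hidden. Both times, failure to bind is poor evidence of absence.

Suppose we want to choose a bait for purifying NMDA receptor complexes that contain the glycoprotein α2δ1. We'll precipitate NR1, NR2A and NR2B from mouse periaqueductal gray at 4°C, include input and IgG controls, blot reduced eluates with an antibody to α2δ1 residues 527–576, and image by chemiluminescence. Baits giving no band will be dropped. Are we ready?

Notice that every decision hangs on one stretch of a protein that comes in several forms. Any form in which that stretch is unavailable will slip past. Residues 527–576 are our tail or loop, and we risk discarding perfectly good baits. Would detergent rescue us too? No, our samples are already in SDS, and the trouble survives it.

So we aren't ready. This antibody can give convincing input and NR2A bands while missing the α2δ1 bound to NR1 and NR2B. Different sugars may be responsible, though that is unproven. Share each eluate between replicate blots, with the controls on both. Make an antibody to the α2 N terminus your main probe, and confirm with one to δ1, using 0.2 µm PVDF to hold that small chain. Keep every bait for which both signals repeatedly rise above IgG.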